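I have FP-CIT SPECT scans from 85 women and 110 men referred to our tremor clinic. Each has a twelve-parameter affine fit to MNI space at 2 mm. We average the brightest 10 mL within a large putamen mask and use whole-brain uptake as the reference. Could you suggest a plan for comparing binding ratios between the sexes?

Women have smaller heads on average, which could create an apparent binding advantage here. Because striatal volume follows approximately intracranial volume^0.4, affine fitting overenlarges the striata of smaller heads, and your 10 mL captures only their brightest center.

Take each scan's native-to-template determinant, DET, in millimeter coordinates, confirming that smaller heads give larger values. Average the brightest round(1250 × DET^0.6) voxels per side, recompute the ratios, and then compare the groups. This removes much of the bias, but check for remaining dependence on DET before calling a small difference biological.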